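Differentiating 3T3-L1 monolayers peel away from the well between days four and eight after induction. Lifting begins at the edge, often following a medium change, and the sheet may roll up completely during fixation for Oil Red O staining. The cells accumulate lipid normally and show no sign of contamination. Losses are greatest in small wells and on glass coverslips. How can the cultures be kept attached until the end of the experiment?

Coating the surface and never fully draining the wells usually solves this. As 3T3-L1 cells fill with lipid, they round up and grip less firmly, so a disturbed edge can peel away the whole sheet. There are three likely contributors, in this order:

- Medium changes damage the edge. From day four, replace only half to two thirds of the medium every two days. Use a hand pipette instead of vacuum, run warm medium slowly down the wall, and handle a few wells at a time so that nothing dries.

- The surface offers too little grip. Coat with type I collagen at 5 to 10 µg/cm² before seeding. Gelatin at 0.1% is a cheaper option for plastic. On glass, use acid-washed coverslips with poly-D-lysine followed by collagen, or switch to polymer imaging dishes.

- The sheet is overcrowded and under tension. Seed evenly and induce no later than two days after confluence. Use 6 or 12 well plates where possible, since they have less edge for their area.

To tell these apart, inspect the wells immediately before and after feeding. New lifting afterward points to handling, while lifting between feeds suggests poor adhesion or crowding. One trial plate comparing coated and uncoated wells, each with full or partial changes, will show which fix matters most.

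For Oil Red O, skip the initial PBS wash. Add an equal volume of 8% paraformaldehyde directly to the medium for 10 minutes, then replace it with 4% for 20 to 30 minutes, all at room temperature. Wash by pipette without rocking, keep the 60% isopropanol rinse brief, and stain coverslips in their wells.

If sheets still lift, gently trypsinize around day four or five, before the cells become very buoyant, and replate onto collagen. Allow 48 hours for recovery and treat all groups alike. Alternatively, fix on day six or seven if there is already enough lipid for your comparison.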